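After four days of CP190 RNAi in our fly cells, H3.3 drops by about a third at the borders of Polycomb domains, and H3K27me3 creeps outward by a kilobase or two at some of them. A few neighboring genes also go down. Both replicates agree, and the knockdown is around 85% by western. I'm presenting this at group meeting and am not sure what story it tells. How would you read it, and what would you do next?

I'd read it as CP190 helping maintain active, H3.3-rich chromatin at borders, with a subset needing it to contain Polycomb. Modest spreading is plausible because many borders have other protection. You can't yet order the events, though: reduced transcription could itself lower H3.3 and let H3K27me3 in. Lower H3.3 also doesn't establish slower turnover. At dCTCF-bound borders in fly cells, H3.3 can peak where turnover is locally low, so any claim about exchange needs metabolic labeling of new histones (CATCH-IT) in control and knockdown cells.

I'd do the following, starting with the existing data.

1. Compare CP190-bound borders with unbound ones, and with CP190 sites far from Polycomb domains. Changes confined to bound borders support a direct barrier role.
2. Ask whether H3.3 loss, spreading and repression coincide. If genes drop without gaining H3K27me3, CP190 may be acting directly at their promoters.
3. Confirm with a second, nonoverlapping dsRNA or a rescue, using spike-in ChIP and total H3 to catch scaling and occupancy effects. Include CP190 ChIP, since unaffected borders may retain protein.
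4. Sample days one to four for nascent RNA and both marks to see which moves first. A degron is better if they change together.
5. Combine the knockdown with E(z) depletion or inhibition. If expression recovers, the repression depends on Polycomb.

For group meeting, show one spreading border, one unchanged border and a plot of H3.3 loss against spreading for all of them. "CP190 depletion weakens a subset of Polycomb borders" is a claim you can defend.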